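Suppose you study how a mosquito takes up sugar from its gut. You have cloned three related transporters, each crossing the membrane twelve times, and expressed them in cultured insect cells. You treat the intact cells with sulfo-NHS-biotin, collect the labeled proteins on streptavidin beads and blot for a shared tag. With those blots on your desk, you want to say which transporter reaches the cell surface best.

Each band reflects surface abundance multiplied by labeling efficiency. A transporter with inaccessible outer lysines can therefore reach the surface and barely register. So inspect each construct's predicted structure for exposed lysines, and check that a known surface version labels well above an ER-retained one. Failing that, take confocal images with a plasma membrane marker. For each cell, divide marker intensity where both channels exceed threshold by all above-threshold marker intensity. Trust only large differences, and confirm them by blotting isolated plasma membranes against the retained control.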